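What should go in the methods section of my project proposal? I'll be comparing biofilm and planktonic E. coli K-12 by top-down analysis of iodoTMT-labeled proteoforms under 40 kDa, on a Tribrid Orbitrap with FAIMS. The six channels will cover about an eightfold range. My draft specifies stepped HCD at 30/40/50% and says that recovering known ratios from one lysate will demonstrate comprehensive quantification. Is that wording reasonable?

"Comprehensive" goes too far, and I would change the acquisition as well. Your draft method gives accurate ratios in that control while fully quantifying only about a quarter of the identifications that contain cysteine. Acquire a 25% CID identification scan and an 80% HCD reporter scan for each precursor instead.

You could safely write: "Separate scans approximately double the number of proteoforms quantified in samples of this kind, with about 30% fewer identifications. The likeliest explanation is that sequencing energies release reporters inefficiently, although a dedicated scan may also make faint reporters easier to detect. We anticipate complete reporter sets for about 60% of cysteine-containing identifications."

It would be overclaiming to say that the improvement proves the release explanation, or that all remaining gaps come from weak channels. Don't present 60% as an upper limit, either. You can state without qualification that cysteine-free proteoforms cannot be quantified with this tag.

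Put the paired scans in the proposal, and make your success criterion the number of cysteine-containing proteoforms showing all six reporters.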